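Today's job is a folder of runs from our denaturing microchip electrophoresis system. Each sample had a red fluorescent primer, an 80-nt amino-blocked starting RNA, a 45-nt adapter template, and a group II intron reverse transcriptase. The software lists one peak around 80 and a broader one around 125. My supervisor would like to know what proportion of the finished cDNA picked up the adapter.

First I must gel-purify the longer cDNAs and sequence them, avoiding adapter-specific amplification, which would hide anything lacking adapter. The chip only reports size. This enzyme can hop to the end or interior of another starting RNA despite its block, and spare primer may initiate at template ends, so even 125 nt proves little. I'll credit each peak only with its area times the share of reads showing a correctly primed, complete copy followed by adapter. There's no established correction factor to borrow, and without reads I'll have to write "at most."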